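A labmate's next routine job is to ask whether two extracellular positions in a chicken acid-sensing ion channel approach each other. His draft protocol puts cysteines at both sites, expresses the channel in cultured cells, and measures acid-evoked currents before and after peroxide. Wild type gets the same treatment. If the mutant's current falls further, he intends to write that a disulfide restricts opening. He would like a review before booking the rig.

The draft needs both single cysteine mutants. In the related channel ENaC, expressed in oocytes, one introduced cysteine can substantially deepen peroxide inhibition, and the loss persists through DTT. A double mutant can thus lose more current than wild type without its cysteines joining. He should treat the peroxide sensitivity of each site in his own channel as unknown.

I would revise the protocol as follows, taking the ENaC exposures as starting values.

1. Express wild type, each single mutant and the double mutant in parallel. Obtain stable responses to repeated acid pulses at a fixed voltage. ENaC is recorded at −100 mV, but he should use a potential his cells tolerate.
2. Expose every construct to 0.045% peroxide for 3 minutes, wash for 1 minute and measure the response. Apply freshly made 10 mM DTT for 2 minutes and measure again.
3. Compare after/before ratios of channel-specific current. ENaC recordings end with 10 µM amiloride to define that current, whereas he can use the acid-evoked peak with holding current subtracted.
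4. If either single mutant has a loss beyond wild type that DTT leaves in place, repeat all four constructs in fresh cells. Apply 1 µM copper sulfate for 40 seconds, wash and measure, then apply 10 mM DTT for 1 minute and measure again. This brief pulse largely avoids the problem at an affected ENaC pair.

A copper response counts when it depends on both cysteines, persists after washing and is undone by DTT. Otherwise he should change the dose, reagent or pair. He should describe a qualifying response as the effect of copper-induced linking, since incomplete linking or a DTT-removable metal bridge could make it differ from the full effect of a disulfide.

My recommendation is to make the two single mutants now, book the rig for four constructs, and retain peroxide only if neither single shows excess inhibition.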